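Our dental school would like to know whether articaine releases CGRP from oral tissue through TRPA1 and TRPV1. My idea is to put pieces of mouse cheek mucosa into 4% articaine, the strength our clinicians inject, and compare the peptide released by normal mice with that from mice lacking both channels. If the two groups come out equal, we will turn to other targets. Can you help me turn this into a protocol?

I would not abandon the channels on that evidence. Your solution is over 100 mM, and with lidocaine on mouse sciatic nerve, just 30 mM is enough to make double knockouts resemble normal mice, although they release essentially no CGRP at 10 mM. The higher concentration releases peptide by a route that bypasses both channels. It also lowers normal release, which I cannot account for. My own suspicion is that concentrated articaine could open a similar bypass in mucosa.

Make a dilution series in physiological buffer, perhaps 1, 3, 10 and 30 mM, all at the same pH, and include the clinical strength for comparison. Assign fresh pieces from both genotypes to every concentration. Collect a baseline, stimulate once for a fixed time, and subtract the baseline. Falling release in normal tissue, or rising release in the knockouts, warns you that the stimulus may be too strong to reveal the channels. The best concentration for articaine need not match that for lidocaine.

Choose the one that best distinguishes your two groups, and judge the channels' involvement there.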